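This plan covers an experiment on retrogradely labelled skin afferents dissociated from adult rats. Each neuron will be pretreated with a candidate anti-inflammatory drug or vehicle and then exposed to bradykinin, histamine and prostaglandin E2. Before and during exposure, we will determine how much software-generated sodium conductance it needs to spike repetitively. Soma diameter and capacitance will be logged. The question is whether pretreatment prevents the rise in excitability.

Acute mediators bring small and larger neurons to similar conductance thresholds, but small ones start close to that endpoint. Sampling the customary small nociceptors would therefore sacrifice roughly three quarters of the signal. Our primary population will be transient spikers exceeding 30 µm, with a vehicle pilot to verify this sparsely documented difference.

Threshold is the least conductance per picofarad producing at least four spikes at rheobase, redetermined for every condition. We will compare absolute decreases between treatments, with baseline as a covariate. Thresholds can reach zero, so we will retain zeros and use no log transformation.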